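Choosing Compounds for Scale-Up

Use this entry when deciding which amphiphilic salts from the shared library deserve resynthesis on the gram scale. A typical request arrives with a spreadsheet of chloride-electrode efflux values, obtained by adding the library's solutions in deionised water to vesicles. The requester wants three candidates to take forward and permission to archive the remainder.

Most people would simply sort the spreadsheet, but self-associating salts that transport from DMSO can score nothing from water.

1. Rerun candidates, including negatives, directly from 5 mM DMSO stocks, our default, to catch missed transporters.
2. Increase from 10 mol% with volume-matched blanks, since DMSO can cause leakage.
3. Compare solvents under identical conditions, since labs' findings conflict. For unknown reasons, 95:5 water/ethanol can match DMSO in pH-gradient assays.
4. Shortlist only then, recording stock solvent and concentration because rankings may depend on them.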